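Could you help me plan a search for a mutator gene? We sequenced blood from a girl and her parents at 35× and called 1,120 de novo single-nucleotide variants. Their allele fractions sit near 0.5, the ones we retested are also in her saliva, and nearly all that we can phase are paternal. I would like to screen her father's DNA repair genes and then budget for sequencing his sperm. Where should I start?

Start by plotting the calls along the chromosomes. If a clone carrying a deletion dominates the father's blood, ordinary variants he passed on from that stretch vanish from his reads and look new. They would pass every check you describe.

If the calls pile up in one region, compare his ratio of heterozygous to homozygous genotypes there with other samples, and look for stray alternate reads. If he has lost heterozygosity, mask the region and recount. Pursue repair genes and sperm only if a genome-wide excess remains for the parents' ages.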